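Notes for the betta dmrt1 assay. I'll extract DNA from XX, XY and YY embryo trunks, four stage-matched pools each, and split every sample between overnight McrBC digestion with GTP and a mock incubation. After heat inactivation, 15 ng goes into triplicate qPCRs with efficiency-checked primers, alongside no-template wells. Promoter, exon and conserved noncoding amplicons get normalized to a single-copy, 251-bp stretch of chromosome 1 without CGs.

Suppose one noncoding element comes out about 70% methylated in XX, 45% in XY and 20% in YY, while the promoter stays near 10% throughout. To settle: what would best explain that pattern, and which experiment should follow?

The best explanation is allele-specific methylation acting in cis, with the element about 70% methylated on X and 20% on Y. Follow up with bisulfite amplicon sequencing in XY embryos, spanning a variant that distinguishes X from Y and survives conversion.

The heterozygote falls exactly where independent alleles predict, since (70 + 20)/2 = 45. The low, constant promoter value suggests that the difference is local to the element.

Could overnight digestion deplete the reference and create this pattern? McrBC needs methylated cytosines, which in fish are almost all in CGs, so a CG-free stretch is a poor target. Any loss or impaired amplification of the reference would also shift every amplicon in that sample, yet the promoter holds near 10% in all three genotypes. The normalization is sound.

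Sequencing will separate the two alleles within the same embryos. Heavily methylated X reads alongside lightly methylated Y reads would confirm the cis explanation, whereas both alleles near 45% would point to a diffusible factor that tracks Y dosage.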